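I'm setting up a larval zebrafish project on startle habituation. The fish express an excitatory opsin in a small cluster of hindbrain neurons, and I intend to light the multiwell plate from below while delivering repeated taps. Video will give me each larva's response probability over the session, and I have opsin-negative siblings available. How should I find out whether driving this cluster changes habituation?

Build the experiment around three light doses, spanning dim to bright, with separate larvae and their opsin-negative siblings at each. Light can change behavior by itself, so always compare fish that received the same illumination.

The reason comes from fruit flies. In two kinds of mushroom body output neuron, activation sometimes changes learning detectably at a low dose but not the highest, and sometimes only at the highest. Neither end is a safe single choice. It isn't known whether this extends to fish, and the series is how you check your cluster.

Measure irradiance in the wells, and write down pulse pattern and duration. Use your videos to make sure illuminated larvae can still swim, since impaired movement could pass for habituation. Before describing an effect as dose dependent, test the genotype-by-dose interaction, and retest any solitary hit in a new clutch.

Publish every dose. If one gives a repeatable effect, conclude that activation alters habituation at that dose. If none does, confirm that the opsin drives these cells before accepting the negative result.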